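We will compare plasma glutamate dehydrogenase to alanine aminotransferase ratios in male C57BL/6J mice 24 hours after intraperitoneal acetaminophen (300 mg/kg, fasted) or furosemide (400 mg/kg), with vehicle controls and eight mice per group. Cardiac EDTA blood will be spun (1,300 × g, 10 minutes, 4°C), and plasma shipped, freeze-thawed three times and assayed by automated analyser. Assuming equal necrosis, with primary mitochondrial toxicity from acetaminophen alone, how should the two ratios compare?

My first concern is that 1,300 × g won't clear free mitochondria. If furosemide-killed hepatocytes shed them intact, three freeze-thaws could release their glutamate dehydrogenase (GLDH) and mimic mitochondrial injury. To erase the contrast, though, intact organelles would have to carry about as much GLDH into blood as acetaminophen releases in soluble form. That seems unlikely to me. Mitochondria are much larger than sinusoidal fenestrae, tend to stay with necrotic debris and are cleared by phagocytes. Those exposed to extracellular calcium also tend to swell and leak, so much of the circulating enzyme should already be soluble. Residual platelets should add little against the output of a necrotic liver.

I also wonder about alanine aminotransferase (ALT) losing activity on thawing. That would raise both ratios by a similar factor, preserving their order.

I therefore expect a higher GLDH:ALT ratio after acetaminophen, plausibly severalfold as a rough estimate. Equal necrosis should give broadly similar ALT, while acetaminophen's early mitochondrial rupture frees more matrix GLDH to escape with it. Furosemide should still raise GLDH above vehicle, because necrosis eventually damages mitochondria too, so I wouldn't read that rise alone as primary mitochondrial toxicity.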